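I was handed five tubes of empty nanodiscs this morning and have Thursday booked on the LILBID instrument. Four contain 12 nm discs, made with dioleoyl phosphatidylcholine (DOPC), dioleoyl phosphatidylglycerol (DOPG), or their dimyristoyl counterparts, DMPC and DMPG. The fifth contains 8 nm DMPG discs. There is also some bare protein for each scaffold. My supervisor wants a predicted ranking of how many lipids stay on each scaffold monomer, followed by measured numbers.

My instinct is to put every PG on top, since hydrogen bonds and salt bridges strengthen once water is gone. But that advantage does not appear on these scaffolds, so I need to start from the tails. I will predict DOPC and DOPG level, with DMPC close by. Dioleoyl phosphatidylserine would join them if I had any. Large DMPG discs should come in at around half, and small ones lowest.

First I need clean size exclusion traces. Then I will use negative-ion mode and 50 mM ammonium acetate near pH 7, turn up the laser until monomer adducts resolve, and leave it there.

For each count, I will take the monomer's full width at half maximum in daltons, subtract that of its bare scaffold, and divide by the lipid mass. That measures spread, so a true average would need the centroid shift instead. I will cross-check against the adduct ladder and call gaps of one or two lipids ties unless repeats disagree. Absolute counts may not transfer between instruments, so I am only promising the broad order.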